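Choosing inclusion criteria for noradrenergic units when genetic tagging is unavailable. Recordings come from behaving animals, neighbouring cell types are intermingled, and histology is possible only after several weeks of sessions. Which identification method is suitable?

Use physiological criteria plus a clonidine challenge, with final inclusion depending on reconstructed recording position. Call the units putative noradrenergic, since none of these tests proves transmitter identity.

Screen for well-isolated units, with under about 0.5% of intervals below 2 ms, firing steadily at roughly 0.5 to 5 Hz in quiet waking. Require near silence in REM, ideally over two or more episodes, because this excludes most neighbours. In locus coeruleus, also expect slowing in NREM, and a brief burst followed by a pause after an unexpected sound adds support.

Record spike width, but avoid a hard cutoff because it overlaps between cell types and depends on filtering. Do not require a notch either. A trough that comes late relative to the first phase may be a better guide. With the main peak upward, divide onset-to-trough time by onset-to-zero-crossing time, which cancels overall stretching of the spike. Ratios above about 1.7 suggest a candidate, but that cutoff is provisional and may not transfer between nuclei, electrodes or filters, so use the gap in your own ratio histogram, if there is one.

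Give clonidine at the end of the session, starting around 20 to 50 micrograms/kg intraperitoneally in rats, with saline controls and a couple of days between doses. A reasonable criterion is at least 70% suppression followed by recovery. Compare matched behavioural states, since sedation itself lowers firing. A neighbouring unit that keeps firing helps show that the electrode has not moved.

To cope with delayed histology, log every drive movement and make two small lesions a known distance apart just before the experiment ends. These calibrate depth and shrinkage in sections stained for tyrosine hydroxylase or dopamine beta-hydroxylase. Have someone blind to the physiology assign the sites. Position matters particularly because serotonergic cells also fall silent in REM.

If state dependence is your outcome, drop it from the criteria to avoid circularity, and rely on pharmacology and location, supported by waveform. Antidromic activation with a collision test and slow conduction is a useful addition when the projection is known or the animals will not sleep. Juxtacellular labelling with immunostaining gives firm identity, but the label usually needs recovering within hours to a day, so use it in a final session or separate cohort to validate your criteria.

Fix the thresholds beforehand, and report whether the result holds both for fully tested units and for the wider candidate set.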